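T4 gene 32 protein (gp32) lowers one-step RT-qPCR Ct values for human and murine norovirus by several cycles, compared with no additive, in at least one ultrafiltration concentrate of untreated source water. This happens with nucleic acid already purified on silica and polyvinylpolypyrrolidone (PVPP) columns. Bovine serum albumin (BSA) alone, at 400 ng/µL, lowers Ct by about one cycle at most. BSA is the usual additive for difficult water samples, but relying on it alone can mean giving up the larger gain. The size of the gain is uncertain and results differ between labs, so check it in your own assay.

By default, add gp32 at 25 ng/µL to the one-step mix. Combining it with non-acetylated BSA at 400 ng/µL is a workable recipe, though not known to be better than gp32 alone. Do not substitute GC-RICH solution or 1 M betaine, which can cost you positive reactions.

One possibility is that gp32 relieves inhibition by material that survives cleanup. This is unproven, and gp32 could instead improve the assay even with clean RNA. Use the same mix for standards and samples, so that a general boost does not inflate your estimates.

The gain holds with the QuantiTect Probe RT-PCR kit, but it is absent in at least some qPCR assays for DNA targets. With other kits, waters or RNA viruses, treat gp32 as the first thing to try.

Even with both proteins, norovirus seeded before extraction reads about 3 to 10 cycles later in many concentrates than in clean water, including some from treated water. That delay includes any extraction loss. Keep a spiked-RNA control for each extract, and if it lags clean water by more than about 2 cycles, try diluting or repurifying and then retest. If it does not lag but virus seeded before extraction reads late, look for extraction loss.

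To check gp32, spike equal amounts of target RNA into a purified problem extract and into clean water. On one plate, run each in triplicate in your usual mix, including any BSA, with and without 25 ng/µL gp32. Include unspiked extract and no-template controls. If gp32 restores detection in the spiked extract or lowers its Ct beyond the scatter between replicates, keep it for both samples and standards. Otherwise, leave it out, and dilute or repurify any extract that lags the water.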